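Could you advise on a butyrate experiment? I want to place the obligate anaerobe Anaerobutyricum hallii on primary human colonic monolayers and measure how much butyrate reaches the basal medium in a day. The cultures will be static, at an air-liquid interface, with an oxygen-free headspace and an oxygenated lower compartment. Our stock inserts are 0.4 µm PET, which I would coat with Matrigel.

What stands out is anaerobic gas over cells on 0.4 µm PET. Sheets that thrive there in air develop damaged patches without apical oxygen. A day with Lactobacillus rhamnosus GG kills or detaches most cells, although that collapse isn't established for your organism.

Take 8 µm PET, anchor a thin collagen I gel using plasma, aminosilane and glutaraldehyde, dry it, and coat with Matrigel. On this support, both A. hallii and the human cells stay viable for a day. Make your butyrate measurement on it at 24 hours.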